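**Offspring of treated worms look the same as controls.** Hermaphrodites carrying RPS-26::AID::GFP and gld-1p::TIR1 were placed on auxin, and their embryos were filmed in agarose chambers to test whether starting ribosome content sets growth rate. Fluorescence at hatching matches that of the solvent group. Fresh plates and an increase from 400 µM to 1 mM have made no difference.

Switch drivers before adding more auxin. For unknown reasons, gld-1p can fail to lower hatchling RPS-26 even at high doses. Use homozygous sun-1p::TIR1, active in germline and early embryo, and treat mothers from L4 with 250 µM IAA for 24 hours at 25°C. Expect only about a tenth less protein. Measure growth 2.5-6 hours after hatching, because both protein and growth largely recover during L1. Evidence is limited to this target, so confirm the drop as background-subtracted fluorescence per area against untreated hatchlings of the same strain.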